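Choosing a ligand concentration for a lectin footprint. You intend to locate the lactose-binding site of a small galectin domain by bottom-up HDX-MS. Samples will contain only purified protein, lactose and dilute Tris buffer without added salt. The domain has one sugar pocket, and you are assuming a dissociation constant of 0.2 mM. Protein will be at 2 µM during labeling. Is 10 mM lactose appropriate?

Deuterium uptake reflects all the protein in a sample, bound or free, so ligand dose shapes the map. More ligand normally gives a clearer difference. An exception can arise when a small protein meets full-length heparin in low salt: even equal molar amounts can produce protection everywhere and poor peptide recovery. That outcome varies among labs and calls for a check starting at five proteins per chain.

Lactose, however, is a small, soluble, neutral sugar occupying one pocket, and your samples contain no polyanion. Limiting it would only weaken the signal.

With ligand in large excess, estimate occupancy as [L] / (Kd + [L]). Your values give 10 / 10.2, or about 98%. Preincubate the domain with lactose, and put the same concentration in the deuterated buffer so that dilution does not empty the pocket. Collect your normal time course in replicate, with lactose-free samples matched for pH, temperature and deuterium content.

Go ahead with 10 mM lactose.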